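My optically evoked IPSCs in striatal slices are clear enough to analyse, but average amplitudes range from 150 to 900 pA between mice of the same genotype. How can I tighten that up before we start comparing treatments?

Much of that spread probably comes from opsin expression and the number of axons recruited, especially if you inject virus. It's common, and I'd handle it through both technique and design.

1. Keep virus lot, volume, coordinates and expression time constant, or match reporter copy number in transgenics. Set expression exclusion criteria beforehand.
2. Record from one striatal subregion and identified cell type, since D1 and D2 neurons can receive different input.
3. Measure light power daily, fix the field size and pulse width, and collect a five or six point intensity curve per cell.
4. Standardise internal chloride, holding potential and temperature. Keep series resistance below about 20 MΩ and compensate consistently, since 900 pA across 15 MΩ gives a 13.5 mV error.
5. Sample four to six cells per mouse. Similar scatter within animals points to cell sampling, whereas tight clusters that track fluorescence implicate expression.

For acute drugs, normalise each cell to its own baseline. For treatments between animals, interleave groups blind and use mouse as the experimental unit, sizing the study from your present variance. Add paired-pulse ratio and strontium-evoked quantal amplitude, which depend less on how many fibres you recruit. Avoid tuning the light to a target amplitude if amplitude is your outcome, because that would erase the effect.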